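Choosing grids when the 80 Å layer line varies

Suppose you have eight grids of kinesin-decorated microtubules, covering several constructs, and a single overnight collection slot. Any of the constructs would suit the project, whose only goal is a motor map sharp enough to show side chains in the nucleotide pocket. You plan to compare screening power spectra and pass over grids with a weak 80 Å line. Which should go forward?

The strength of the 80 Å line depends on both the number of bound heads and their order. A weak line can therefore mislead when the question is whether a mutant binds, since a well-covered but disordered microtubule may be mistaken for a nearly empty one.

Your selection does not depend on that distinction. Side-chain detail calls for plenty of heads held in a consistent position on a sound lattice. Sparse decoration, mobile heads and damaged microtubules all work against it, so a weak line counts against a grid whatever its cause. There is no need for control sums or binding assays before choosing.

Screen as planned. Compare averaged power spectra from similar lengths of straight microtubule, at similar defocus and dose, and shortlist the grids with strong, sharp lines. Among those, favor thin ice and enough intact microtubules to fill the session. Log the others simply as having a weak line, and give the overnight slot to the best grid on the shortlist.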